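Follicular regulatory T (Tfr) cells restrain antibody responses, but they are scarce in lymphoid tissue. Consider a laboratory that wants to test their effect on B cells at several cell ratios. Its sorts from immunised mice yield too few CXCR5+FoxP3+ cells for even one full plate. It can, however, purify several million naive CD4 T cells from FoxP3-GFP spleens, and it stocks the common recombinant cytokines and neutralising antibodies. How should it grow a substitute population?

Use one culture, with TGF-β present from activation and IL-2 neither added nor neutralised. TGF-β induces both markers, and the cells make enough IL-2 to support FoxP3 while still permitting CXCR5.

It may seem logical to make Tregs first and then impose follicular conditions, but each addition upsets this balance. Extra IL-2 suppresses CXCR5, anti-IL-2 lowers FoxP3, and IL-6 with IL-21 erodes culture-induced FoxP3 even when supplied afterwards. Tregs isolated from immunised mice differ in that they tolerate these two cytokines alongside TGF-β.

1. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, each at 2 µg/mL.
2. Seed 4×10⁴ naive cells per well in 200 µL complete RPMI. For more cells, use more wells, because density probably affects IL-2 levels.
3. Immediately add TGF-β, anti-IFN-γ and anti-IL-4. Start with 5 ng/mL TGF-β and 10 µg/mL of each antibody, and titrate. A day's delay in TGF-β forfeits nearly all CXCR5.
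4. Anchor the pilot's gates with three controls: no TGF-β, added IL-2, and IL-6 plus IL-21.
5. Do not replate. FoxP3 comes first, so double-positives will be scarce on day 1.5.
6. Sort on day 3.5, expecting roughly 40% or more to carry both markers.
7. Confirm FoxP3 by intracellular staining of an aliquot, since GFP can outlast the protein. Check for high Bcl6 and PD-1, low CD25, and expression of GITR and c-Maf.
8. Test whether the cells suppress B-cell switching to IgG1 driven by follicular helper T cells.

If cells with FoxP3 alone predominate at harvest, suspect excess IL-2 or late TGF-β. If cells with CXCR5 alone predominate, suspect too little IL-2.

The expected yield rests on one laboratory's mouse work, so verify it in the pilot. It may not apply to human cells, and properties beyond markers and suppression need comparison with fresh Tfr cells.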